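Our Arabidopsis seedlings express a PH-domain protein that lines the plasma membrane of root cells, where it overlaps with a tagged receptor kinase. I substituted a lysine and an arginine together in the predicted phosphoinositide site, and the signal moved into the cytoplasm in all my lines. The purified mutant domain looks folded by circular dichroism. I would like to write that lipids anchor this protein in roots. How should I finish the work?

Separate the two substitutions first, since even a folded mutant can lose a protein contact along with lipid binding. In the mammalian TKS5 PX domain, R42A removes detectable phosphoinositide binding with little effect on MT1-MMP association or recruitment. R93A removes association and recruitment while largely sparing lipid binding.

Assay each of your single mutants, as full-length protein and isolated domain, for lipid binding and partner co-immunoprecipitation, including the receptor kinase. Then compare membrane intensity at similar expression. Credit lipids only with the loss caused by a lipid-defective mutant that keeps its partners.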